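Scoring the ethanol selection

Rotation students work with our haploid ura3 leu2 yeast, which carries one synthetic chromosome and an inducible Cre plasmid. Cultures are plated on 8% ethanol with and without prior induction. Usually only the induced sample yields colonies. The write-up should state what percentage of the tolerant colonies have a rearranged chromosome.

Do not infer that percentage from the bare control. Induction favors cells that escape recombination, so ethanol alone may give only about a third rearranged. This figure is tentative and does not apply after reporter selection.

1. Introduce the URA3/LEU2 inversion reporter, flanked by opposed wild-type loxP sites, so that Cre activity leaves an inherited Leu+ mark.

2. Sample switching and survival during induction to find a duration that provides enough living, switched cells.

3. Spread on leucine-free plates with the lowest ethanol level that blocks the parent. This step matters most for yield, because it removes cells that escaped Cre.

4. Check random colonies by PCR spanning loxPsym sites, as the mark cannot prove rearrangement. Sequence some negatives to catch missed events. Record 100 × [p + (1 − p)q], where p is the PCR-positive proportion and q is the rearranged proportion of sequenced negatives. Include counts and uncertainty.

5. Backcross, map and rebuild a change in the parent before crediting it with tolerance, because it may be a passenger.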